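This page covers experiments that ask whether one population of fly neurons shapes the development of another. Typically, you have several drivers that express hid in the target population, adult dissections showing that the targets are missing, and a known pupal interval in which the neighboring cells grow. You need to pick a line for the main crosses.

1. Allow days for removal. Half the membrane signal may outlast driver onset by two days, even with near-total adult loss, and it may still supply contact cues. This estimate comes from one cell type, so measure yours.

2. Test several onsets, including one at least 36 hours before growth, because lines that look alike in adults can differ widely in pupae.

3. Coexpress membrane GFP, which reveals both cells and debris. Image ablated and control brains as growth begins, midway, as it ends, and in adults.

4. Calculate R = mean GFP / mean neuropil counterstain at a fixed region and depth to reduce imaging variation.

5. Calculate loss = 1 − mean R(ablated) / mean R(control). Match stages, since expression changes with age.

6. Pick the line with the greatest loss during growth, because that is when contact matters. Reject lines that disrupt layers or input targeting, which would confound the phenotype.

7. Compare phenotypes across lines. Stronger effects with earlier removal suggest masking, although driver strength may also differ. Claim independence only for periods when the targets were largely gone.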